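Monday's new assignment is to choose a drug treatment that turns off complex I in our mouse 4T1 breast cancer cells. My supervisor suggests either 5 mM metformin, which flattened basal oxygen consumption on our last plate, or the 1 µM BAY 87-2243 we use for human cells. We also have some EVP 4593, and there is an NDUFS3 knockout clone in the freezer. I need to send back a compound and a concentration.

What would convince me that the enzyme is off? I need these particular cells to show essentially no mitochondrial respiration even when uncoupled. Our metformin plate cannot establish that, since removing maximal respiration can take at least severalfold more drug than removing basal respiration. Nor can I trust the human BAY dose, which could be over tenfold too low here. Cell counts will not settle it, because a partial block also slows growth.

So I will titrate all three. BAY goes up to at least 20 µM, metformin up to 50 mM, and EVP to either side of 100–200 nM. EVP seems to transfer better between models, but that comes from very few lines, so I will check it just as carefully.

I need to optimize FCCP first and start metformin 24 hours early. The run will be baseline, inhibitor, oligomycin, FCCP, and rotenone with antimycin A. I will take the last reading away from the FCCP reading in every well and express the remainder as a fraction of the vehicle remainder. Each compound's candidate dose is the lowest that gets near zero. If BAY needs 20 µM, I must see whether it dissolves at 20 mM to keep DMSO at 0.1%.

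I should thaw the knockout today, because it decides which candidates are clean. Both genotypes get 72 hours of treatment with pyruvate and uridine, scored separately as 100 × (1 − treated fold growth / vehicle fold growth). The knockout should score about zero. Metformin may fail before it even blocks fully, and 20 µM could be acceptable for BAY yet off-target for EVP.

Whatever passes must then stop pyruvate/malate-supported ATP synthesis in permeabilized cells and leave succinate-supported synthesis working. In our supplemented high-glucose medium I expect little apoptosis, so heavy caspase activation would worry me, though I could not read it that way in starved cultures. After those checks I can send my recommendation, for culture use only.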